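An assumption built into an analysis leaves its mistakes in the output. In brain MRI, software guided by standard maps of where tissues usually lie can misjudge the amounts of gray and white matter. A better guide is built for each age group, from scans first classified without those maps. The reference then comes from the subjects it must describe.

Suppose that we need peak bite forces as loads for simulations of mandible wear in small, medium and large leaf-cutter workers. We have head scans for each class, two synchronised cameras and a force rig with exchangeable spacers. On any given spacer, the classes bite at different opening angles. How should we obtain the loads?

A stock force-angle curve would act like the standard brain map, passing its error into the loads and so into apparent differences in wear. Our grouping must be by size, because the strongest angle probably narrows as workers get larger, from about 65° to 50° on evidence from one species. Large ants can thus be further from their peak despite opening less, and their loads underestimated.

1. Use several spacers per class, with at least eight ants in each class.
2. Standardise for bite direction and leverage.
3. Fit a separate optimum using each class's anatomy.
4. Scale each curve to a maximum of one, and divide each force by the value at its angle.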